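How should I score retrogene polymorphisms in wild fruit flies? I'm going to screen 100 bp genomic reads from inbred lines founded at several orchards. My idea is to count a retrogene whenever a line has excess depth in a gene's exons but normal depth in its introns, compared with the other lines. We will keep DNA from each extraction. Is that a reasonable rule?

Use it to pick candidates. Duplicates that keep their introns can give that same short-read pattern, so check whether yours do. Get long reads from the same DNA, including noncarrier lines, and compare intron coverage after NGM-LR alignment. Also run splice-aware GMAP separately, because standard long-read alignment can miss real retrocopies.

Extra coverage across introns and exons means intron-containing copies, or a mixture if direct exon joins also appear. Excess limited to directly joined exons means a retrocopy. Score unchecked or unresolved candidates simply as amplified exons.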